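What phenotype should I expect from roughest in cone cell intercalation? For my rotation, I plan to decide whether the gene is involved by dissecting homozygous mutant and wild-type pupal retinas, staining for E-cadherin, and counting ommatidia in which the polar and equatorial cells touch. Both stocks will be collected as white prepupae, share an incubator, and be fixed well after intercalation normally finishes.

Best answer: People usually warn about mistaking a staging difference for a defect, but your matched collection and late fixation cover that. Think instead about making the same change on both sides of a balance. Take equal weights from both pans and the pointer stays put, which hardly shows that weight is irrelevant. Any process that compares neighbors can conceal a component in this way.

The shrinking and growing contacts among cone cells are probably decided by relative adhesion, and your homozygote changes every cell at once. Expect normal intercalation. You would then be tempted to report that Roughest is uninvolved, although the same allele can disrupt the process when only some cells are mutant.

To see that influence, add small, marked FLP/FRT clones, and write down the genotype of each cone cell and both primary pigment cells. Position matters in ways you couldn't guess from the balance idea. Expect failure in about two thirds of ommatidia with both pigment cells mutant, up to two fifths with mutant polar and equatorial cells, and few with a mutant anterior or posterior cell. Those expectations rest on a single allele, so treat them as rough.

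Lumping the classes together will dilute the strong effects. Report defective over scored ommatidia for each arrangement, next to fully wild-type ommatidia from the same retinas and your homozygotes.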